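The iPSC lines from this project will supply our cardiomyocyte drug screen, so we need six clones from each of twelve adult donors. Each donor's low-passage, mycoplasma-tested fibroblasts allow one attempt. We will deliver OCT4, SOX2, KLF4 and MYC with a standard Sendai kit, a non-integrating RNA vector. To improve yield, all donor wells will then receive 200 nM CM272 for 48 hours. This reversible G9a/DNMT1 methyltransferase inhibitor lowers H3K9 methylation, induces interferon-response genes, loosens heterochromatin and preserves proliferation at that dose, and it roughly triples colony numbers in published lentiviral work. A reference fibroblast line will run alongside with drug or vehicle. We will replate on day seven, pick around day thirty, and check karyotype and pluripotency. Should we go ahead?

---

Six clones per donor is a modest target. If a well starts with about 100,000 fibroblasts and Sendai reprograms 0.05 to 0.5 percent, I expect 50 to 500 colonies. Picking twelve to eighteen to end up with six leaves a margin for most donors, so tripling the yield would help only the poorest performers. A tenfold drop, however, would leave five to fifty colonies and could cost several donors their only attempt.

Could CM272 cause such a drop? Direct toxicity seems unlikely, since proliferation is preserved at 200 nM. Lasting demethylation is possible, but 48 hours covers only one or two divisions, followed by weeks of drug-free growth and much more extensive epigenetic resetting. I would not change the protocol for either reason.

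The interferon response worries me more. Does the lentiviral result say anything about a vector that has to keep replicating? Very little, because a provirus is inherited with the chromosomes, while Sendai survives only by making new RNA. Interferon-induced proteins such as PKR and the OAS enzymes attack that process. If replication stalls, five divisions dilute the vector about thirtyfold even without degradation, and the four factors fade with it.

I could not calculate the final yield from this. It has been found experimentally that adding CM272 after Sendai transduction can abolish colony formation entirely, although the evidence is sparse and the antiviral explanation unconfirmed. Extra wells would not rescue a yield of zero, and a reference line run in parallel would warn you too late.

Use the standard kit alone for every donor, which I expect to meet your six-clone target in most cases. Restrict CM272 to three reference wells against three with vehicle, where falling vector RNA in otherwise healthy cells would point to antiviral restriction. I have little doubt that this is the safer use of irreplaceable fibroblasts.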